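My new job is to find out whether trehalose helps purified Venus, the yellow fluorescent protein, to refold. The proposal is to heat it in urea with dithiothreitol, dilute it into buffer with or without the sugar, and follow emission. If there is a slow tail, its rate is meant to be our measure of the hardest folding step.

I need to know what that tail would represent. A purified superfolder-derived GFP and its colour derivatives regain around 10–20% of their recovered fluorescence at the chromophore maturation rate after heating in urea with thiols. That isn't established for Venus, but if it carries over, I could mistake chromophore chemistry for folding.

So I'll also denature 5 µM Venus with 5 mM dithionite added. This reduces the chromophore, making recovery a measure of oxidation, maturation's slowest step. Both samples get diluted 100-fold into each aerated buffer and followed for at least two hours. I'll fit one exponential to the reduced sample and two or three, with free rates, to the other. A distinct slowest phase that matches goes down as probable maturation, while an overlapping one stays unassigned. A mismatch stays folding once I've excluded aggregation and drift.

My supervisor may ask, "Why would purified protein still need to mature, and does that change the plan?" It might contain immature molecules, or hot thiols might reduce mature chromophores. Both would need oxidation, so I'll run the same comparison either way.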